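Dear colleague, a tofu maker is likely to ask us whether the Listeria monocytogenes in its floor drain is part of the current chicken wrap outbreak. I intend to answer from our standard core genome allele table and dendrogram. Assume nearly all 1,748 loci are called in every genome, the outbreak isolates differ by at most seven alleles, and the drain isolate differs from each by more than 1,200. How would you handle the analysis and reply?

Your standard analysis will do. Trouble comes with very close relatives, whose few differences overlap the variation within an outbreak. Cutoffs and UPGMA dendrograms can pull those in, which is why they call for neighbor joining and a whole-genome phylogeny. Your drain isolate differs at more than two thirds of the core loci, a gap that no choice of tree, uneven evolutionary rate or handful of missing calls could close. Produce the usual dendrogram, quote the two distances, and tell the tofu maker that its isolate is not part of this outbreak.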